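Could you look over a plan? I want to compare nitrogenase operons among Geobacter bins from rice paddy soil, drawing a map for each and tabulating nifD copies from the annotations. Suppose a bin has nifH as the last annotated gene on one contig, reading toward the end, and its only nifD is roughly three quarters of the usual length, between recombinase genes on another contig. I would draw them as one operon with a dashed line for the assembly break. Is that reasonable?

What catches my eye is that your nifD is both short and surrounded by genes that aren't its usual partners. An ordinary assembly break wouldn't give it new neighbors.

The same signs occur with mcrA in several ANME-1 bins. The annotation offers only a truncated copy between integrases, while an additional fragment sits unannotated beside mcrBG at a contig end. My own view is that the gene caller overlooks it because the contig stops partway through the gene. Your Geobacter may or may not be like this, but the dashed line could hide a copy and put the wrong nifD in the operon. Here is what I would do.

1. Choose a full-length nifD from a close relative. Establish which part your short gene lacks, and record its neighbors on both sides.

2. Take all the raw DNA from nifH to the contig end and search it against the reference with blastx, which translates all six frames, or with a nucleotide alignment. Give this the most care, and include the stretch that looks empty in the genome viewer. The protein file cannot show you a fragment that was never called.

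3. Place any hit and the short gene on the reference. Coverage of the same positions, with different flanking genes, argues for two loci. Complementary pieces that each stop at a contig end fit a single split gene.

4. For two loci, tabulate a putative full-length operon copy and a separate truncated copy, noting that co-binned strains might have contributed one each.

5. If the contig ends too soon to tell, enter the count as unresolved. Should your comparison hinge on that bin, try long reads or PCR from nifH across the gap to nifK.

Save the dashed line for bins whose pieces fit one split gene. For this one, draw the two contigs separately and run the search before filling in the nifD column.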